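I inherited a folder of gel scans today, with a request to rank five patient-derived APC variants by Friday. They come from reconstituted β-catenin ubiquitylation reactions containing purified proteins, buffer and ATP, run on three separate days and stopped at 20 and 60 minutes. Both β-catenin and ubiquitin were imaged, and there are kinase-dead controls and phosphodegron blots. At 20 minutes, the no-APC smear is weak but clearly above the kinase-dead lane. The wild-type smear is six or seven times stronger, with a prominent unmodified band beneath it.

Do I need new reactions, or only an afternoon of analysis? I would go back to the bench if AXIN1 and its kinases were converting a large share of the β-catenin on their own. That squeezes all the variants between a high floor and complete conversion, and partial activity disappears. I would then add a partly inhibitory dose of CHIR-99021 to every comparison tube, around 5 µM with 5 mM ATP for 30 minutes, hoping to open the gap to about sixfold.

But my 20-minute samples already have a gap that size. The baseline is measurable, so I am not dividing by noise, and wild type has not run out of substrate. Inhibiting GSK3 would cost me a titration to gain something I already have. I will analyse these scans in the ordinary way.

First, I will work from the β-catenin images, since the ubiquitin images also pick up free chains and ubiquitylated APC.

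Next, I will subtract background and put the cutoff immediately above the mono- and di-ubiquitylated species, at the same position in all lanes. I must resist boxing only the top of the smear, because active APC spreads shorter chains over more molecules. Signal above the cutoff divided by the whole lane gives me f.

Then each variant gets [f(variant) − f(no APC)]/[f(wild type) − f(no APC)], using the 20-minute references from its own day. I will plot all three values with their mean and call overlapping variants a tie.

Finally, I will see whether the order survives at 60 minutes, allowing for some bunching as substrate runs down, and whether the phosphodegron blots tell the same story.

Friday's summary needs one caveat. Any variant that matches wild type here could still be defective in a patient's cells, where APC depends on partners absent from these tubes.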